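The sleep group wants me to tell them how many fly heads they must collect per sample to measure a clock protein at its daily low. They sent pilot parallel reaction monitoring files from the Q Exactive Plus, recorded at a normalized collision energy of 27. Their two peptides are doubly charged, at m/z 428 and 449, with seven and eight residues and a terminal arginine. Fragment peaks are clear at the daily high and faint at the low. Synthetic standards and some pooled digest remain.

I could scale up from those faint peaks, but that assumes the instrument is already getting the most from each head. Multiplying 27 by (m/z ÷ 500) and by 0.9 puts the pilot at a direct collision energy of about 21-22. Small, doubly charged peptides ending in arginine generally want only 10-12 here. The pilot probably shattered useful fragments, and I could end up requesting far too many flies.

Before answering, I will run the standards at a direct energy of 10, the minimum, then at 12, 14 and upward until the loss is obvious. I will trace the top ten or so fragments and their sum. The first point may well be the highest, in which case I will label it a maximum at the instrument limit.

The pooled digest will show which quantifier is clean. Its curve will set the energy, provided the qualifiers stay usable. I cannot assume any particular gain, so I will measure it in triplicate against the pilot setting. Then I can remeasure a sample from the daily low and estimate the number of heads from that response.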